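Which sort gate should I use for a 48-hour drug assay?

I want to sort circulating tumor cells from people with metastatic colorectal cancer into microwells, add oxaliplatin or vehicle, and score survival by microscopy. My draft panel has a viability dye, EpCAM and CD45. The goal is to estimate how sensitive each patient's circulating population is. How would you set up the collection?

The customary gate is EpCAM-positive and CD45-negative, but it discards real tumor cells, because some carry CD45 in metastatic colorectal cancer. You could end up testing only part of the population.

Take mononuclear cells from 5 mL of blood, skip CD45 depletion, and apply Fc block. Label leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in a single lineage color. Sort live, lineage-negative, EpCAM-positive singlets, letting CD45 decide only which well they enter. This wins back some of the missing cells, though the yield and purity are unknown.

Send lineage-positive, EpCAM-positive events to their own wells. Tumor cells can carry CD3, CD14 or CD16 in other cancers, so yours might too. Image all wells before dosing, reject leukocytes and doublets, and compare with equal volumes of healthy blood. A stray leukocyte's drug response would otherwise pass for the tumor's. If you can spare cells, check their copy-number profiles against the patient's leukocytes.

Then dose every subset with tumor-like cells above background, and score each against its own vehicle control.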